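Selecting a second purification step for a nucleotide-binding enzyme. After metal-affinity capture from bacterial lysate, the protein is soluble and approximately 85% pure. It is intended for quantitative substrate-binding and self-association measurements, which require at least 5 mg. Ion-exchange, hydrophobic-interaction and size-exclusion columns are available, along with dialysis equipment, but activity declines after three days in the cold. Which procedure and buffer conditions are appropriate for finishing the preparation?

I would use size-exclusion chromatography. It removes aggregates that would distort both measurements and exchanges the buffer, so you can finish in a day.

1. Check for host nucleotide, which can survive gel filtration, occupy binding sites and hold dimers together. A260/A280 well above 0.6 suggests retained nucleotide or nucleic acid, but ion-pair HPLC of a denatured aliquot is more reliable.
2. If nucleotide is present, try cold overnight dialysis against magnesium-free column buffer containing 800 mM NaCl. Magnesium generally stabilizes nucleotide binding, and salt may loosen dimers. This won't suit every enzyme, so check that yours ends up empty and active.
3. Start with 10 to 15 mg to allow for losses. Concentrate to 5 mL or less, ideally 2 mL, and spin at 20,000 g for ten minutes.
4. Equilibrate a 120 mL Superdex 200 or equivalent in cold 25 mM HEPES pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 0.5 mM TCEP. Add 5% glycerol if needed for stability and compatible with your assays.
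5. Run at 0.5 to 1 mL/min. Pool by purity and specific activity, excluding the void peak. A broad or trailing peak may reflect reversible self-association.
6. Measure within two days (one if you dialysed), saving column buffer for ligands and blanks. Flash-freeze spare aliquots immediately and test one for activity after thawing.

Ion exchange is better if the contaminants are similar in size or nucleic acid persists. Load in about 50 mM NaCl, at least one pH unit from the pI, elute with a gradient to 500 mM and dialyse overnight into assay buffer. Keep hydrophobic interaction as a last resort, since high salt risks precipitation.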